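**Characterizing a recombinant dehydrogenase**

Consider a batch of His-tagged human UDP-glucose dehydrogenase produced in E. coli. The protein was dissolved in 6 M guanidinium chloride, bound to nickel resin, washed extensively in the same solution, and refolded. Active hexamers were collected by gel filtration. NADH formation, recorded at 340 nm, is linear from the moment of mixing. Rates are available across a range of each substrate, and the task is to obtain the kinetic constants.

Fit the initial rates directly, using the preparation as it stands. Take slopes before 10% of the limiting substrate is consumed, and convert them with the NADH extinction coefficient of 6,220 per molar per centimeter. Divide by two to express them as UDP-glucose turnover. With the other substrate saturating, fit v = Vmax[S]^h/(K^h + [S]^h), where K is the half-saturating concentration. Let h vary, since mild negative cooperativity for NAD+ is normal.

More caution is needed when this enzyme stays folded throughout its isolation from E. coli. It then retains the host metabolite UDP-4-keto-xylose, which causes a lag and exaggerates Km values, and it requires an alkaline borate wash on the affinity column. That retention depends on an intact binding pocket. The present batch was unfolded in guanidinium chloride and washed in that state, so any ligand drained away before the pocket formed again. The linear traces agree with this, and borate would have nothing to remove.

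As with any refolded protein, report the turnover number as a lower bound unless the active fraction is known.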